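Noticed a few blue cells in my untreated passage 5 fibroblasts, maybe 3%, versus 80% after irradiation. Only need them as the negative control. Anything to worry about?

No, 3% is normal for passage 5 fibroblasts, and against 80% after irradiation it makes a good negative control. Even young cultures contain a few senescent cells, so go ahead and report the baseline as it is.

A few habits will keep it low:

- Fix the controls at about 50 to 70% confluence, since crowding or serum starvation can turn healthy cells blue. Seed them a couple of days before staining so they don't overgrow while the irradiated cells develop.
- Stain both groups together at pH 6.0, for the same time, in an incubator without CO2.
- Freeze some early vials, because background rises with passage.

I'd only thaw a younger vial if the baseline climbed past roughly 10% or growth slowed noticeably.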